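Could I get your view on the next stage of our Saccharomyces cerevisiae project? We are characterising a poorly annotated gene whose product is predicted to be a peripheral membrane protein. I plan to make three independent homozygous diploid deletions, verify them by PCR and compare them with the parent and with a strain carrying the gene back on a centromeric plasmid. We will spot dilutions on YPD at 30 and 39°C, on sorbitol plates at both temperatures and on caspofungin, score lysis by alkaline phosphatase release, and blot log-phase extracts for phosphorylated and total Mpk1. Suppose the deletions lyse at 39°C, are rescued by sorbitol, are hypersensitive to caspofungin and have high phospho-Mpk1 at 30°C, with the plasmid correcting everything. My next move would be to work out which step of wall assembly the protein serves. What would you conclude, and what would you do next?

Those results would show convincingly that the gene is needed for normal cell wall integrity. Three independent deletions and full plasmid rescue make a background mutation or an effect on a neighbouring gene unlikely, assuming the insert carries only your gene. What the plasmid cannot tell you is why the cells burst. Lysis occurs when internal pressure exceeds wall strength, so which of those has changed? Sorbitol lowers the pressure difference in either case. An overstretched wall could activate Mpk1 just as a badly built one does, and heat or caspofungin could push either past its limit.

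Yeast adjusts turgor largely through glycerol, and a peripheral membrane protein could plausibly affect its production or export. That is only a possibility, but if it is true, the wall might actually be reinforced, and studying assembly would lead you into the compensation.

I would report constitutive wall stress and leave the function unassigned. Next, compare intracellular glycerol and Zymolyase digestion rates in unstressed parent, deletion and rescued cells. If glycerol is high, remove both synthesis genes, GPD1 and GPD2, and see whether lysis and Mpk1 activation subside. Suppression with slow digestion would favour excess turgor, while normal glycerol with fast digestion would justify the assembly work.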